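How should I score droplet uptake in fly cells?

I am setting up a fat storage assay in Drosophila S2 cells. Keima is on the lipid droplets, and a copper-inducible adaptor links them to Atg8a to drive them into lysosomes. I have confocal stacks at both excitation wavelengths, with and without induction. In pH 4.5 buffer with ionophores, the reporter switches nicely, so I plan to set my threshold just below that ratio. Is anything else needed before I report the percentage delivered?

Best answer: Yes. Forced lipid uptake can leave lysosomes less acidic, so your induced cells may be undercounted most. Your buffer only proves that Keima responds to acid.

Add tagged Lamp1 and a lipid stain. Separately for each condition, find the fractions passing your threshold among Lamp1-enclosed droplets (s), free droplets (b) and all droplets (p). Report (p − b)/(s − b), or count enclosures directly if s nears b. Also measure surface Lamp1 and medium triglyceride, since exocytosis can remove delivered cargo. These effects may differ in flies, and those measurements will tell you.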